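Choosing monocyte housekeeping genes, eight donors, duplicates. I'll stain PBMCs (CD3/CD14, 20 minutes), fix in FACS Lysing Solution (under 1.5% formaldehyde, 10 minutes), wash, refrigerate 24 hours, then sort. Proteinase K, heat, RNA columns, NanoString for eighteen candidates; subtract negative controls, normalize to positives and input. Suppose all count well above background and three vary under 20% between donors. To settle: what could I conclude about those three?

The main question is whether RNA measured after a day in the refrigerator still represents the monocytes as they were at staining. Stored cells can lose RNA through nuclease activity or leakage, and the lysing solution does make membranes somewhat permeable. However, fixation stops transcription and regulated turnover and helps hold messenger RNA among crosslinked proteins, while the cold slows remaining nucleases. Proteinase K and heat then release it. NanoString needs only about 100 bases of intact target and uses no reverse transcription, so it tolerates fragmentation and residual formaldehyde adducts well.

To change the selection, losses would have to be severe enough to push counts towards background, or differ substantially by both transcript and donor. The strong counts argue against the first. Uneven losses would generally add variation, making a stable gene look worse, and would be unlikely to cancel real differences across eight donors for three genes. Some loss of yield is plausible, but false stability is not a likely result.

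Normalization could also contribute variation, because the positive controls correct for hybridization and counting, while errors in measured input pass into every gene in that sample. Again, this would mostly inflate the spread. Unlike scaling to the candidates themselves, scaling to independently measured input does not build stability into the answer.

The three genes can therefore reasonably be taken as well detected and stably expressed, relative to input, in CD14-positive monocytes from these donors. They are the best supported of the eighteen candidates, and their geometric mean is a sensible reference for comparable samples processed the same way. That conclusion covers the donor population and conditions sampled, so use after stimulation or in a different disease group would require checking stability there.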